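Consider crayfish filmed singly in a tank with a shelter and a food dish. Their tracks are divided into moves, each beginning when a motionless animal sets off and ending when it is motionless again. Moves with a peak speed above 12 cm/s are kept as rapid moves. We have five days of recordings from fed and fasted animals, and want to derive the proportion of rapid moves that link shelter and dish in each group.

Let a movement start at time a and stop at time b, with position x(t). Its route label depends on the zones that x(t) enters during [a, b].

A detector returns an interval [s, e]. If it keeps only frames above a high threshold, acceleration and braking give s > a and e < b. Zones visited only in the missing ends are lost, and crossings can appear to involve one goal. That is when one would relabel over [s − w, e + w], with w near 1 s.

Here the boundaries are set by stillness, and peak speed merely selects which moves to keep. Thus s = a and e = b, leaving no missing ends to recover. Ordinary labeling is correct.

Label each rapid move as shelter, dish, both or neither. An animal's linking proportion is n(both)/n(all rapid moves). To compare groups, fit log[P(category)/P(neither)] = feeding group × day + animal-specific intercept and day slope, then contrast the predicted probabilities of “both.” Use the order of zone entries if direction also matters.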